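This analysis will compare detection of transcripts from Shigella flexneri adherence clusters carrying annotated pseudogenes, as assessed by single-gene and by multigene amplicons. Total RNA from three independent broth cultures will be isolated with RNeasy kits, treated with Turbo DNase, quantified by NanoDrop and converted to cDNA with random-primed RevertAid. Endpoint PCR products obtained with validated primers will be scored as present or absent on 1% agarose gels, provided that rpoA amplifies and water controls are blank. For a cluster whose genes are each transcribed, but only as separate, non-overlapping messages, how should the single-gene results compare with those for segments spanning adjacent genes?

Let's start with the templates. Random priming copies each message separately, so we get cDNA for every gene, but no molecule carrying both sites of a spanning primer pair.

Could surviving genomic DNA supply that molecule? Roughly, 50 ng of RNA per PCR might bring 0.5 ng of DNA before digestion, or 100,000 genomes at 5 fg each. If DNase removes 99.9 to 99.99% of short targets, we retain 10 to 100 copies, near the detection limit at 30 to 35 cycles. Spanning targets of a kilobase or two offer more places to cut, so we expect fewer intact copies, probably under one. By comparison, that RNA represents around a million cells, so even one message per hundred cells gives roughly 1,000 cDNA copies at 10% conversion. Real transcripts should win comfortably, although endpoint PCR saturates and a poor digestion could erase the visible difference. Neither rpoA nor water would reveal that.

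We therefore expect single-gene bands to be present and spanning bands absent, since a pseudogene annotation doesn't prevent transcription. We should run no-reverse-transcriptase reactions for each preparation, plus genomic DNA to show that the spanning reactions work. A spanning band that also appears without reverse transcriptase calls for another digestion.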